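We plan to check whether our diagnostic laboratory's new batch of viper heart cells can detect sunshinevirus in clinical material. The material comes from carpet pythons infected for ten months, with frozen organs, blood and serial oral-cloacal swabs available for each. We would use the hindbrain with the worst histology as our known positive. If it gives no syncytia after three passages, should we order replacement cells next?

Before ordering, ask what makes that specimen a known positive. You know that it is damaged, and you are inferring that it is infectious. After a long illness that inference is weak, because tissue can stay injured when little or nothing recoverable is left in it.

In carpet pythons at this stage, brain is the most dependable place to see lesions, but you should expect it to fail in culture even on good cells. Immune-mediated injury may contribute, though that hasn't been tested. Your check could thus condemn a sound batch, and then condemn its replacement too.

Change the inoculum first. Oral-cloacal swabs are the best-supported source, followed by liver and kidney. Run qPCR across each animal's swab series, going back to the early months, since loads tend to fall after about seven. Vortex and clarify the strongest sample, filter it at 0.45 µm, and inoculate in medium with antibacterial and antifungal agents. Beside it, run clarified homogenate of pooled liver and kidney, and material from an uninfected snake. Passage about weekly and confirm any syncytia by supernatant qPCR. No particular load guarantees growth, so if both cultures fail, try another high-load swab before blaming the cells.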